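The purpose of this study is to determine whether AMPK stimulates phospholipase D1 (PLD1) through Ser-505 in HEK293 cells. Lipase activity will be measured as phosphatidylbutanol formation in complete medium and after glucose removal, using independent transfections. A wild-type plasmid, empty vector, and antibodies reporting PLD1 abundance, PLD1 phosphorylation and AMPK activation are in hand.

The primary comparison will be wild type against S505Q. Glutamine removes the phosphorylation site while sparing basal catalysis. The conventional S505A is reportedly inactive even at rest, so its failure to respond would reveal nothing about regulation.

Because that claim rests on sparse evidence, mutant eligibility will be settled before the glucose-removal data are opened. Using complete-medium samples with matched expression, we will calculate retained activity as (M − V)/(W − V), where M, W and V denote mutant, wild type and empty vector. The value must lie near one, judged against variation between transfections. If endogenous PLD1 dominates, we will silence it and repeat with resistant constructs. Any untested site added later will receive both alanine and glutamine, with selection based solely on this criterion.

We will then report absolute activities and fold changes. A normal baseline with a lost rise will support the hypothesis, provided AMPK activation persists and PLD1 phosphorylation falls. A catalytically inactive control will define complete loss of function, and S505E will be examined as a possible phosphorylation mimic.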